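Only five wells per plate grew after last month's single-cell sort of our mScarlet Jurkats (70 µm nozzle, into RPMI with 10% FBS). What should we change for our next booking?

Sorting stress followed by growing alone in plain medium is the likeliest problem, so I'd change these:

1. Book the 100 µm nozzle at about 20 psi, using a low flow rate and single-cell mode.
2. Prefill round-bottom plates with 150 to 200 µL of half fresh, half filtered Jurkat-conditioned medium, at 20% FBS overall.
3. Bring log-phase cells above 90% viability. Gate on DAPI-negative singlets and avoid the very brightest, which may grow poorly.
4. Have the operator check plate alignment, since droplets can miss the medium.
5. Incubate promptly, leave undisturbed for a week and allow three weeks before scoring.

Also seed two plates by limiting dilution at 0.5 cells per well. They provide backup clones, and if only these grow, the sort is at fault.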